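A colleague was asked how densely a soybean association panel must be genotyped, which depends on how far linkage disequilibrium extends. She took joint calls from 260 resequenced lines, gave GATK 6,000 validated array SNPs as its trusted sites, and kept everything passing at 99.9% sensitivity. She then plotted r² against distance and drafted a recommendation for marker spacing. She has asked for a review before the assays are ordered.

This curve may decay too quickly, leading you to order more markers than necessary. Some validated SNPs are probably poorly measured by your reads. Recalibration learns from them and lowers its threshold to retain them, admitting false SNPs that correlate weakly with their neighbours. Extract the array sites from your raw calls and drop those with QD < 2, FS > 60, MQ < 40 or SOR > 3. Recalibrate the raw calls with the remainder as both training and truth, then redraw the curve before choosing a spacing.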